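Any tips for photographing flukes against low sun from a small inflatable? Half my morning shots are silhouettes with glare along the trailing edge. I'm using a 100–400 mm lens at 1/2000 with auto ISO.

Moving the boat will help more than any setting. Get the sun behind you or over one shoulder while you sit behind the whale, and set this up during the surfacing sequence, before the terminal dive. If it's heading straight into the sun, move off to one rear quarter so the fluke is clear of the glitter, or wait for it to change course.

The silhouettes come from the meter reading bright water. Keep auto ISO and add about one stop of exposure compensation, going up to two when strongly backlit. In steady light, go fully manual and expose for a dark back on the same bearing. Try f/6.3 to f/8, and drop to 1/1250 if the sea allows. Check that your auto ISO ceiling isn't causing underexposure, as a noisy pattern is still matchable.

Shoot RAW so you can lift the shadows, and fire a burst through the lift, because a small change in fluke angle often loses the glare. Use the hood, remove any filter, and clean off salt spray often, since it flares badly. A polariser does little looking into low sun and costs you one to two stops.

Keep the silhouettes, as a sharp trailing edge can often be matched alone. When you can, run east early and work back westward with the sun behind you.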